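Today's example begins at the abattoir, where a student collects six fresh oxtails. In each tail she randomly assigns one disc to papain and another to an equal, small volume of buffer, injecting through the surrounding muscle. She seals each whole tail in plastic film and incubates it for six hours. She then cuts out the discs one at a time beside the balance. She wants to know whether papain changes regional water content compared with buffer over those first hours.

Before choosing a comparison, ask what the controls have been sitting in. Discs stripped of muscle and ligament and left to swell freely in medium can gain water in the outer annulus. A papain disc that remains near its native level then looks dry, and you need day 0 discs from the same animals to tell which group changed. Experience with this varies across laboratories, so anyone culturing discs should check their controls against fresh tissue.

Her discs, however, remained inside wrapped tails. There was no bath to draw water from, and both groups received the same injected volume. The ordinary comparison of papain with buffer answers her question, so let us work through it.

First, she takes about 50 mg each of outer annulus, inner annulus and nucleus, from matching positions in every disc. She keeps them separate because these regions naturally hold different amounts of water.

Second, she weighs each piece straight away in a tared tube, since small samples dry quickly in room air.

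Third, she lyophilizes them until their masses stop changing and records the dry values.

Fourth, she subtracts dry mass from wet mass, divides by wet mass, and multiplies by one hundred to obtain percent water.

Fifth, she takes papain minus buffer within each tail. That gives six paired differences per region. She reports their mean and confidence interval, adjusted for examining three regions.

Sixth, she measures glycosaminoglycan in the dried tissue, because water content says little about digestion. She bears in mind that cleaved fragments may remain in an unbathed disc, so an unchanged total would not prove the enzyme inactive.

Finally, she reads the hydration intervals as usual. One entirely below zero means papain left that region drier than buffer did. One spanning zero means she detected no difference, and its width shows how large an effect she might have missed.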